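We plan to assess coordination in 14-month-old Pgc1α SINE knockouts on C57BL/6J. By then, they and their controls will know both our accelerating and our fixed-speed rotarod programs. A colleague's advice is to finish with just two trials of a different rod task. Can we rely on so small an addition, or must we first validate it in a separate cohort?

You can rely on it in this line, for the following reasons.

Each latency comes from a particular mouse, with a particular history, doing a particular task. Equal latencies therefore speak only for that task and history. Past a year, experienced knockouts tie with equally practised controls on both your programs, yet fall sooner on an unfamiliar reversing rod. It follows that the task must change, and two trials suffice. Whether newness or difficulty does the work is unsettled, but reversal supplies both.

Skip the validation cohort. Run two trials at 10 rpm, reversing about every 15 seconds, capped at 5 minutes each, and report all results with the training history.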